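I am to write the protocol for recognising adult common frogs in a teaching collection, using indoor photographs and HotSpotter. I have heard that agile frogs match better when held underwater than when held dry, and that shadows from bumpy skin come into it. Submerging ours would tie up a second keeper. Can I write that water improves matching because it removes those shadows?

I need a "most likely" in that sentence. Adult agile frogs held underwater do rank first more reliably, and HotSpotter matches skin shadows on dry animals but not submerged ones. Still, background pattern could account for a good share of the gap. I will write, "Submersion improves matching in agile frogs, most likely by removing skin shadows."

For common frogs, I expect a benefit but must check. Before requesting that keeper, I will photograph the same individuals both ways on two occasions, with identical plain background, shade and legs-back pose, and compare ranks.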